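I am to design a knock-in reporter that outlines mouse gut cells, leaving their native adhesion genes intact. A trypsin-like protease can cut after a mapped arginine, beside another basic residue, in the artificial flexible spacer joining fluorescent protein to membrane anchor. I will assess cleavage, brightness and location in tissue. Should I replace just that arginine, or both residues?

I would be accepting an altered protein on its appearance. That misleads whenever some further job can fail unseen. In a native adhesion protein, removing both basic residues can give a null-like mouse despite normal expression, localization and dimerization. There I would change only the mapped arginine to glutamine, and judge the animal against substrate and protease knockouts.

But what further job is there here? Glowing at the membrane is this reporter's entire function, and I will observe it directly. The spacer is only a tether, and the mouse depends on neither its original residues nor its cleavage. Keeping the neighbour would preserve nothing except a possible second cutting site.

I will replace both with small, uncharged residues and accept the reporter on the planned cleavage and imaging checks.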